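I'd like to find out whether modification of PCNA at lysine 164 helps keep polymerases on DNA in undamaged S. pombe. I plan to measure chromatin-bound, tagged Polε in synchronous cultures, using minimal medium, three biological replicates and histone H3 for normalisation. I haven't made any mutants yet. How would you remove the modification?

Best answer: Whatever you choose has to remove one property while sparing the rest. A residue can serve several purposes, and mutating it lumps their effects together. The defence enzyme ThsA is a nice example: in leaves, mutations meant to stop it sensing its signal can switch it on, possibly because the sensor is also its brake.

Your equivalent is pcn1-K164R. It can lower bound Polε, tempting you to say that modification retains the polymerase. Yet deleting the ubiquitin ligase Rad18 or the SUMO ligase Pli1 doesn't detectably do that, and rad18Δ also lacks the allele's slow bulk replication. K164R probably just makes a poorer PCNA. Not every lab gets the same results, so test this in your background.

I'd work mainly with rad18Δ, alongside wild type, pli1Δ, K164R and rad18Δ K164R. Call anything unique to K164R an allele effect. Assign a defect to ubiquitylation only if rad18Δ and K164R both show it and combining them adds nothing. Also measure loaded PCNA in late S phase, single-stranded gaps and late-region replication, since that is where losing ubiquitylation should show.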